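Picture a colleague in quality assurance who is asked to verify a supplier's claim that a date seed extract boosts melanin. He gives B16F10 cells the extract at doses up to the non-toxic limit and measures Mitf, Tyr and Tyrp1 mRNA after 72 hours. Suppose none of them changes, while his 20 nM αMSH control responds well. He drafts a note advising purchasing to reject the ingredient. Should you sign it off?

Have him retest the top dose together with 0.2 nM αMSH, against that hormone dose alone, lowering it if it acts by itself. A melanogenic extract can leave these transcripts unchanged in B16F10 monoculture yet raise them with this small addition, called priming. His positive control cannot tell him whether this ingredient is such a case.

If only the combination responds, he should record "active with priming". If it stays flat, he should try keratinocyte co-culture. Hold the rejection until he has retested and measured melanin itself at 3–5 days.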